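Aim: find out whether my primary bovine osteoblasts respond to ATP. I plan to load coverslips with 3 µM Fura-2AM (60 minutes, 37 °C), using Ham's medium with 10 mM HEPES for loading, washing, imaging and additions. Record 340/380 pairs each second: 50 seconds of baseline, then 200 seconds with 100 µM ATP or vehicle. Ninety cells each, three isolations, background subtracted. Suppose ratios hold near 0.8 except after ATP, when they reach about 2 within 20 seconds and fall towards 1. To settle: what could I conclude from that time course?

A rise in the Fura-2 340/380 ratio indicates that more of the dye has bound calcium, and taking the ratio largely removes differences in loading and cell thickness. A change from 0.8 to about 2 is substantial, so the question is whether anything besides ATP could have produced it.

One possibility is that the procedure stimulates the cells. Osteoblasts respond to fluid shear, and a change of medium, a temperature step or ultraviolet illumination can disturb their calcium. To explain this result, however, the disturbance would have to produce a large transient only when ATP is added. The same medium is used throughout, the baseline is steady, and vehicle cells undergo the same addition and illumination while remaining at 0.8. Any handling effect is therefore far too small to account for the response.

Ham's medium also contains components that fluoresce or absorb at these wavelengths, including riboflavin and usually phenol red. These can shift the absolute ratio or compress its range, but they are present in both groups, and background is subtracted. ATP itself absorbs negligibly at 340 and 380 nm. A constant optical contribution would not generate a rapid peak followed by recovery, so this concern does not alter the reading either.

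The supported conclusion is that these osteoblast cultures respond to 100 µM ATP with a rapid, transient rise in cytosolic calcium, peaking within about 20 seconds and then recovering most of the way to baseline. This is consistent with P2 purinergic receptor activation, plausibly through P2Y-mediated release from intracellular stores. The time course alone does not identify the receptor subtype, separate store release from influx, or give a calcium concentration without calibration. Those would be follow-up questions, and the experiment as planned answers whether the cells respond.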